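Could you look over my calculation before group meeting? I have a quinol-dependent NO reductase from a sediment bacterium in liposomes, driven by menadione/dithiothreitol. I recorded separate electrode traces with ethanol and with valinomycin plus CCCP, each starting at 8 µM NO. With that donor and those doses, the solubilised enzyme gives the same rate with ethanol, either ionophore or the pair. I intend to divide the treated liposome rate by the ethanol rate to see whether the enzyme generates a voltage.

Your calculation is appropriate, and you can keep both ionophores. That combination misleads when one of them inhibits the reductase directly, as valinomycin can, because the lost activity offsets the gain from uncoupling. Your solubilised enzyme has no gradient to lose and is indifferent to both compounds, so there is nothing to correct. Starting at 8 µM also keeps you below the region, above roughly 20 µM, where NO itself can suppress the uncoupled rate.

Pick a concentration that every trace passes through after mixing, such as 6 µM, and take the slopes there. Divide the valinomycin-plus-CCCP slope by the ethanol slope, and report this respiratory control ratio with its spread across replicates.

A reproducible value near 2 supports electrogenic turnover, provided that it holds with a second donor and that a cytochrome c-dependent NO reductase shows no stimulation under matched conditions. It would not demonstrate pumping. A value near 1 in tight vesicles would fit either electroneutrality or a gradient-insensitive limiting step, which you could distinguish by measuring membrane potential directly.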